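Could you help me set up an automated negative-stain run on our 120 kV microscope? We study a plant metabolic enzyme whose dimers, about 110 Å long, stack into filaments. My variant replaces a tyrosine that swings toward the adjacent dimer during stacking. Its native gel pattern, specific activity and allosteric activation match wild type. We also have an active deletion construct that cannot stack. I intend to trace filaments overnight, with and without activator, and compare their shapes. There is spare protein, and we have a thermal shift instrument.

Set up the run to find individual dimers first. A tyrosine that moves into place during stacking counts as an interface residue, and your deletion construct shows that catalysis survives without filaments. Activation may survive too, and oligomer bands do not establish that long polymers will be present on carbon. Tracing alone could overlook most of your protein.

1. Inspect the tyrosine in the filament model, including any backbone contacts it supports.

2. Melt the variant, wild type and deletion construct in one buffer. Calculate ΔTm = Tm(variant) − Tm(wild type). If heat relieves autoinhibition in your enzyme, also preheat aliquots across a temperature range and compare the temperatures giving half-maximal activation. Lower values add concern, but there is no cutoff, because a destabilized domain also lowers them.

3. Choose a magnification that shows dimers clearly, and blob-pick around their dimensions. For a length of 110 Å, use a box of about 165–220 Å. Add a larger pick and box for pairs of dimers, and apply no helical symmetry. This is the most important change, and I would make it even if ΔTm is near zero.

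4. Examine raw images and reference-free classes before leaving the run overnight. Switch on tracing as well if you see filaments.

5. Stain wild type at the same concentration, in the same buffer and after the same delay from dilution. Negative stain uses dilute protein, so missing filaments mean little unless wild type keeps them. A concentration series or mass photometry can help separate weak association from damage on the grid.

6. Check solubility with activator, then screen that condition independently. The ligand could encourage short filaments or cause precipitation.

The evidence behind this precaution is preliminary, and some interface variants still polymerize. Your paired grids will show which kind you have.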